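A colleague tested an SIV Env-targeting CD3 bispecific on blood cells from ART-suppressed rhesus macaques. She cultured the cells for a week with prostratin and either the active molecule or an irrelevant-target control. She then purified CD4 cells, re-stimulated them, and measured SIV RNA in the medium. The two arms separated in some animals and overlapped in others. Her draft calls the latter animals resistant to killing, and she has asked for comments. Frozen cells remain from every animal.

The matched control is sound, but the word "resistant" is unsupported. Prostratin is a PKC agonist, and pretreatment with such a drug can lower the later RNA response by itself. If it has already removed or desensitized the responsive cells, even a good bispecific has little left to reduce. Her two arms cannot distinguish this from failure, because both received prostratin. She should repeat the assay in every animal as follows.

1. Divide the cells into replicate cultures with vehicle (V), prostratin alone (A), prostratin plus control (C), and prostratin plus active bispecific (T). Keep bispecific concentrations equal and antiretrovirals present throughout.
2. On day seven, purify CD4 cells. Re-stimulate the same viable number from each arm, including vehicle, for three days, and measure RNA.
3. Calculate A/V for each animal. Before looking at T, fix a rule for flagging drops larger than replicate variation. This is the measurement her conclusion most needs.
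4. Check that C/A is close to one. Otherwise, CD3 engagement may be acting independently of the target.
5. Make sure C is far enough above the quantification limit to show a further fall. Calculate the percentage reduction as 100 × (1 − T/C) from replicate medians, and compare the arms with a rank test.
6. Present all animals together and grouped by flag, excluding none. Describe null results in flagged animals as inconclusive, and sample extra animals to allow for them.

If vials are short, she can omit A and use C/V, although sharing C between the ratios lets noise exaggerate group differences.

The concern rests on limited human evidence, with no established mechanism, so her own A/V values must show whether it applies to macaques. A flag need not predict non-response. She should also write "reduced inducible RNA" for the positive results, since this readout does not prove cell death.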